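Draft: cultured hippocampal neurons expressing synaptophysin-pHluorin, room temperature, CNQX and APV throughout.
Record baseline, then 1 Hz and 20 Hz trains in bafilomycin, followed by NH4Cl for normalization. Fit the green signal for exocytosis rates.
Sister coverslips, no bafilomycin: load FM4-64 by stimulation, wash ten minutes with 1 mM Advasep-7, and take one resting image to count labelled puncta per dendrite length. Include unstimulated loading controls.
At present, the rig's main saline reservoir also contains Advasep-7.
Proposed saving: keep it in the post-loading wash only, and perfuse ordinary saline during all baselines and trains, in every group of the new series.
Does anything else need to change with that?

Advasep-7 is a cyclodextrin that pulls FM dye out of surface membranes. The question is whether it has been doing any necessary work in the reservoir beyond the wash you are keeping.

Imagine the new series gives plenty of FM4-64 puncta. Could they be surface dye that continuous Advasep would have removed? The ten-minute wash at 1 mM remains, and the unstimulated controls show whatever staining survives it independently of evoked uptake. A scavenger would matter during a destaining train, when released dye can linger or rebind (though labs report mixed results on this), but these coverslips give one resting image and no release kinetics.

What if there are few puncta? Removing a dye scavenger from the general saline should, if anything, help loading. Spontaneous release during the wash can cost some dye, but that interval is unchanged, and CNQX and APV suppress recurrent activity throughout.

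For the green traces, could a convincing rise, or a flattened one, come from leftover FM4-64? The dye could complicate a pHluorin measurement in the same terminals, but it is loaded on sister coverslips. The pHluorin signal comes from a membrane-anchored protein reporting pH, so there is nothing for Advasep to clear. Bafilomycin blocks reacidification and NH4Cl reveals the total pool, and neither depends on it.

Might the fitted rates shift anyway? A cyclodextrin can bind hydrophobic compounds, possibly including bafilomycin or membrane lipids, so a small difference from older recordings is conceivable. That favours ordinary saline for measuring exocytosis. Since every group in the new series gets the same solution, it cannot masquerade as a difference between those groups. Losing about a millimolar of additive is also a minor osmotic change in normal saline.

The only step that relies on Advasep-7 therefore still has it, and the existing loading controls cover that step. Keep it in the post-loading wash, perfuse ordinary saline for the baselines and trains, and leave the rest of the draft alone.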